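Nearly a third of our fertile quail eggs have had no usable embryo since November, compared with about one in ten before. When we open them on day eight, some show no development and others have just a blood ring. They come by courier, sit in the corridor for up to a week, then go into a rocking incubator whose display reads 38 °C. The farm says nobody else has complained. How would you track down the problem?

My best bet is temperature before incubation, either in the corridor or during winter transit. Once the heating comes on, a corridor can be warm enough to weaken embryos, while an overnight van or depot can approach freezing. Both can give undeveloped eggs and blood rings, and the farm's other customers may face neither. Store eggs blunt end up at 13 to 16 °C, ideally in a wine cooler, and set them within three or four days.

Check the incubator today too, because displays drift and cold rooms worsen gradients. Put a calibrated probe at egg height in several positions, and log overnight. Aim for 37.5 to 37.8 °C in a fan-assisted model, with 50 to 60% humidity, and confirm that it really rocks. The third possibility is reduced fertility from short days or an ageing flock, although that wouldn't explain blood rings, which mean an embryo started and died.

To separate these, have the next delivery travel with a temperature logger, and leave another in the corridor. Rest the eggs for a day, then set 40 in your incubator and 40 in a trusted one. Hold another 40 in the corridor and 40 in the cooler for a week before setting them in yours. Open them on day three, when early deaths are easier to recognise, and trust only large differences.

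Losses mainly in the corridor group implicate its temperature, while losses in both stored groups point to egg age. If only the borrowed incubator does well, recalibrate or service yours. If everything does poorly and the parcel got cold, ask for insulated, next-day shipping early in the week.

Also crack 20 eggs on arrival. A fertile blastoderm is a ring with a clear centre, whereas an infertile disc is a small, dense white spot. If many are infertile, or a batch you collect yourself still fails in a trusted incubator, try another supplier. Meanwhile, order about 30% extra.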